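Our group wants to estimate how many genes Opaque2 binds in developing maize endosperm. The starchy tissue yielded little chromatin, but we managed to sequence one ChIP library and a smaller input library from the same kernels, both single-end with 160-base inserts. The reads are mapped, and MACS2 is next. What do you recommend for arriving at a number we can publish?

Your total may hinge on the input, because gaps in its coverage can lower MACS2's background estimate and turn noise into peaks. This is only thinly documented, so check your own data. Make two otherwise identical runs at `--nomodel --extsize 160`, one omitting `-c`. For calls that appear only with input, compare summits with flanking ChIP coverage and Opaque2 motif frequency with matched random DNA. Retain the input if they hold up. Otherwise, count genes from the no-control peaks, dropping those mirrored by input pileups. Publish both runs' peak counts.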